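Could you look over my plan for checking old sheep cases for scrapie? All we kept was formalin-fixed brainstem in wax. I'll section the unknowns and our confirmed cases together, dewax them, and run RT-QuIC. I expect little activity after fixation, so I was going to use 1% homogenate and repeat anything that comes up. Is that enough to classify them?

At that concentration, dewaxed brain usually amplifies, but some laboratories find negatives reacting too. Repeats may clear random signals, while microtome carry-over can persist. Trim every block with a new blade, sample with another, and recut doubtful ones the same way.

With carry-over excluded, titrate strong and weak positives against dozens of identically processed negative sheep, and classify everything at the one dilution separating them best. Start at 10⁻⁴ tissue (1:1,000 from 10% homogenate). That value comes from human material, so let your titration decide, particularly for early infections.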